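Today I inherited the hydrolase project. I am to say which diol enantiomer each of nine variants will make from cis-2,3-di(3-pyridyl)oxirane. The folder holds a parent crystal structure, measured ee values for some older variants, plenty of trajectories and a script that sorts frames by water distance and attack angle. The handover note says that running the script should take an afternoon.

What sits on the reacting carbons? Each bears an aromatic ring, so I cannot trust the script as I might for a small aliphatic epoxide. Symmetry won't rescue it, because the pocket can twist the two rings differently, and their stabilizing overlap matters once the epoxide starts opening. More frames would only describe the reactant better.

I need both transition states for each variant. I'll carve out 300–350 atoms spanning substrate, water, catalytic machinery and pocket, set protonation, cap the cuts and pin selected outer atoms. Reactants and transition states get B3LYP-D3(BJ)/6-31G(d,p) optimizations and frequencies. That level also supplies zero-point and SMD corrections (ε = 4) for my 6-311+G(2d,2p) energies. The lower transition state names the product, and tanh(ΔΔE/2RT), with ΔΔE the gap between them, estimates its excess.

I'll look for side-chain clashes, oxygen contacts with ring hydrogens under 2.7 Å, twisted rings and attack angles far from 145°, but energies will decide the ranking.

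There is little precedent to lean on, so the older variants come first. If I can't reproduce both preferences, I won't report predictions.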